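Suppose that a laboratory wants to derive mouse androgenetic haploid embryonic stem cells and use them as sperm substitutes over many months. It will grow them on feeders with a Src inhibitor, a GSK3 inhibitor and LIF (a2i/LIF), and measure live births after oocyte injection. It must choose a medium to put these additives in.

**Why not use serum medium throughout?** Early passages look fine, but the cells gradually lose paternal methylation at the H19 and IG control regions, and births decline. Whether serum itself is responsible is unproven.

**Why not begin in serum-free N2B27?** Outgrowths form there, but they cannot be passaged.

**What should the laboratory do?** It should keep a2i/LIF throughout and derive in DMEM with 15% fetal bovine serum. After one or two passages, it should change permanently to N2B27, which keeps both regions highly methylated to about passage 60.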